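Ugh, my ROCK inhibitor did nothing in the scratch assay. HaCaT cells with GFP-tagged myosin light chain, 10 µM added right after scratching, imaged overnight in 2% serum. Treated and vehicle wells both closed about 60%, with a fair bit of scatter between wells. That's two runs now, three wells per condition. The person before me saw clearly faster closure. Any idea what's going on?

My first suspect is the inhibitor stock, and your myosin reporter gives you a quick way to check it. Treat sparse cells with vehicle, your current stock and a fresh or borrowed one at 10 µM. Within 30 to 60 minutes, ROCK inhibition should dissolve myosin stress fibres and peripheral bundles, leaving a more diffuse signal. If only the fresh stock works, replace yours and freeze single-use aliquots. If neither does, check the dilution and that it's the compound your predecessor used (10 µM is standard for Y-27632). Also try parental cells and ask whether your construct is a phosphomimetic, which could blunt the response.

If the myosin responds, the next likeliest problem is that scatter is hiding the effect, which is easy with three wells. Percentage closure depends heavily on starting width, so reanalyse your existing movies as distance advanced by the edge, and plot the whole time course. An early difference, around four to eight hours, can disappear by morning. Your last movies may also show whether myosin at the wound edge changed in the treated wells.

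The third possibility is that your conditions differ from your predecessor's. HaCaT migration is sensitive to time spent at confluence, calcium, serum batch and starvation, so compare protocols and thaw an early vial if yours have been growing for months. Overnight GFP imaging can also slow cells, so measure closure in transmitted light.

For the next run, I'd use six wells per condition, seeded to reach confluence the day before, with culture inserts for uniform gaps if you can get them. Move them to low serum overnight, pretreat for an hour, wash off debris after wounding and replace the drug. Include 10 ng/ml EGF as a positive control. If EGF speeds closure and the inhibitor clearly disrupts myosin but still doesn't change edge speed, I'd believe the negative under your conditions and look at the earlier raw data before repeating it again.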